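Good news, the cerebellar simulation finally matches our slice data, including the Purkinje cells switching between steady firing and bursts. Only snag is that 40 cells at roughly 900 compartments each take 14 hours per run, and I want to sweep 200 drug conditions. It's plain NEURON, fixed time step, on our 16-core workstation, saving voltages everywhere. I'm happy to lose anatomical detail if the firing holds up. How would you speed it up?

I would reduce the cells to roughly 20 to 50 compartments, then run one condition per core. Keep the soma, initial segment and active dendrites distinct. Collapsing branches shortens the Purkinje tree, tightening coupling, which can erase steady firing. Restore the distance with one thin, active compartment between soma and dendrites (initially 400 by 3 µm), tuning its length at your axial resistivity until every firing mode matches. Preserve effective membrane area, including spines, and check calcium shell scaling. A 20-fold gain would finish the sweep in about nine hours.

First, save only spike times and a few voltages at 0.1 ms, and time a short run, since recording everything may be exhausting memory. Keep the fixed step, as variable stepping rarely helps busy networks.

Compare firing and synaptic responses in reduced and full models at baseline and two or three drug conditions, including one near the switch to bursting. If refitting cannot preserve that switch, keep the morphology, coarsen it with the d_lambda rule where possible, and try CoreNEURON.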